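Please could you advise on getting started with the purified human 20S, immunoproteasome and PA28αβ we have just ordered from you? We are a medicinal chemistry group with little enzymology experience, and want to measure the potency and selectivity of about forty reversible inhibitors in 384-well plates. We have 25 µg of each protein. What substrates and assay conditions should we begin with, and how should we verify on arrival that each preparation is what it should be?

Start with Ac-WLA-AMC for constitutive β5 and Ac-ANW-AMC for immunoproteasome β5i, with Suc-LLVY-AMC as a general activity check. For selectivity across the other sites, use Z-LLE-AMC for β1, Ac-PAL-AMC for β1i and Boc-LRR-AMC for β2 and β2i.

Use black, non-binding plates with 20 µL of 20 mM HEPES pH 7.5, 0.5 mM EDTA and 0.01% BSA, containing 0.5 nM proteasome, 20 µM substrate and a constant 1% DMSO. No ATP is needed. Preincubate enzyme and compound for 30 minutes, add substrate, and read at 37 °C for 30 to 60 minutes (excitation 360 nm, emission 460 nm). Fit the linear slopes, keeping substrate consumption below 10%.

At 7 ng per well, each proteasome supplies about 3,500 wells before pipetting losses, while forty duplicate ten-point curves take 800 per substrate. PA28 will run out first, giving about 1,250 wells at 5 nM, so screen without it if the signal allows and save it for confirming leads. Around 0.02% SDS is a cheaper activator, but can distort potency and disrupts PA28 activation.

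On arrival, store the proteins at −80 °C, making single-use aliquots at the first thaw. Run 1 µg of each on SDS-PAGE, expecting a cluster at roughly 20 to 30 kDa for the proteasomes and closely spaced bands near 28 kDa for PA28. The immunoproteasome should show much higher ANW to WLA and PAL to LLE activity ratios, and greater sensitivity to ONX 0914. Blotting for β5 and β5i settles any doubt. Both should lose nearly all LLVY activity with 1 µM bortezomib. PA28 titrated from 1 to 20 nM should stimulate them severalfold and be inactive alone.

Before screening, measure each Km and work at or below it, including DMSO, no-enzyme and bortezomib controls on every plate. Test hits against free AMC to catch optical interference. If an IC50 approaches the enzyme concentration, use less enzyme or a Morrison fit, and repeat leads with longer preincubation to reveal slow binding.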